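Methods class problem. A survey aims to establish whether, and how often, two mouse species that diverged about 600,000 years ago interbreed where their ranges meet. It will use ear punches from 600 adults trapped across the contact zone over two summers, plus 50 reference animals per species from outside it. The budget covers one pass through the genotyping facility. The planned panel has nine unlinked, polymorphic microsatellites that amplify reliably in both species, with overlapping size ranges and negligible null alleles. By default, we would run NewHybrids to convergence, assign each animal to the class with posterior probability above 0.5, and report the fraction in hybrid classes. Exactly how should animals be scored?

For the default to work, our nine loci must separate the species well, and any hybrids must fall into the classes NewHybrids normally offers: F1, F2 and first backcrosses. Linkage, failed amplification and null alleles are already dealt with, and 50 references per species give reasonable estimates of common allele frequencies. But polymorphic does not mean diagnostic. With overlapping size ranges, ancestral variation and recurrent mutation can leave many alleles shared, and convergence cannot supply missing information.

Suppose hybrids are partly fertile, which is quite plausible after 600,000 years, and have been backcrossing for generations. Even if all nine loci were diagnostic, a second backcross would show no foreign allele with probability 0.75 to the ninth power, about 8%, and a third about 30% of the time. With shared alleles we would do worse, so a zone full of introgressed mice but few F1s could look largely pure. Conversely, if the species never interbreed, misassigning just 1% of 600 animals gives us six hybrids. Raising the 0.5 threshold only trades one error for the other.

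Because we get one pass at the facility, we cannot resolve ambiguous animals afterwards. The risk of misjudging both whether and how often they interbreed is too high, so we should change the panel before scoring anything.

We should spend that pass on reduced-representation sequencing, accepting fewer contact-zone animals if cost requires, and use the references to select hundreds of strongly differentiated SNPs across the genome. We then score each mouse by hybrid index and interspecific heterozygosity, with intervals. F1s have an index near one half and heterozygosity near one at diagnostic sites. Other animals whose intervals fall outside the parental ranges, set using references withheld from marker selection, count as later-generation hybrids. We report the two fractions separately, since F1s reflect recent crosses surviving to adulthood and the rest reflect accumulated gene flow.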